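How much of a result belongs to the food? Mouse pups taken from their mothers and weaned early are underweight, with raised stress hormone, if they get only recovery gel. On moistened chow they stay near normal. What looks like the effect of separation is possibly malnutrition.

Or take fly larvae, which abandon yeast containing Erwinia bacteria when it lies on nutrient agar, but remain when it lies on plain agar. The bacteria probably need fresh nutrients to produce a repellent. In both examples, provisions chosen as mere background decide what we think an organism does.

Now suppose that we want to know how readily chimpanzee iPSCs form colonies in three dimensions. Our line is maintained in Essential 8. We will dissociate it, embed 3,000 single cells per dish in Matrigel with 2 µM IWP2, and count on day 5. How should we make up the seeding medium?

Notice that we are imposing a hardship while providing only the basics. Any gap in those basics will tend to exaggerate the hardship and hide the capacity. Dissociation is our early weaning, albumin-free Essential 8 our plain agar, and colony formation the behaviour that may never show. We could end up announcing that chimpanzee cells clone poorly, when we had only measured the limits of a medium.

The pups and larvae can't tell us what to add. For that we turn to human pluripotent cells, where the customary Y-27632 alone can fail under these conditions. Combining it with albumin can give survival comparable to 10% CloneR, for reasons still untested. Even in human cells laboratories get mixed results, so for chimpanzee cells this is a suspicion.

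To settle it, seed in Essential 8 with 1% serum albumin, 10 µM Y-27632 and the IWP2, removing albumin after 24 hours. Alongside, run each of the two additives alone, and CloneR, all in triplicate. If the suspicion holds, the combination should beat Y-27632 alone and approach CloneR.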